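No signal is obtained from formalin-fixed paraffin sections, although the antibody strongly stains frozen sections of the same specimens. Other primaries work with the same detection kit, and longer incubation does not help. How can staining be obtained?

The epitope is most likely masked by formalin cross-linking, so heat-induced antigen retrieval is the first thing to add or change. Longer incubation cannot expose a masked epitope.

Run a small comparison on freshly cut sections of a known positive block, using charged slides so that the tissue stays on:

- Heat in Tris-EDTA, pH 9, for 20 minutes at 95 to 100°C, then cool for 20 minutes in the buffer. This is the best single bet.
- Treat a second slide the same way in 10 mM citrate, pH 6, which some epitopes prefer.
- Digest a third with proteinase K, about 20 µg/mL for 10 minutes at 37°C, watching for tissue damage.

Apply the primary overnight at 4°C, at both the frozen section concentration and about five times that. Include a frozen positive control and a retrieved section without primary, since retrieval can raise background. If staining is only faint, try a pressure cooker for about three minutes at full pressure, or tyramide amplification.

If everything stays blank, the epitope may not survive processing. Fixing a frozen section in formalin overnight shows whether fixation alone abolishes staining; if it doesn't, the solvents or hot wax are the likelier cause. The practical fallback is an antibody validated for paraffin sections, ideally against another epitope, or continuing with frozen tissue.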